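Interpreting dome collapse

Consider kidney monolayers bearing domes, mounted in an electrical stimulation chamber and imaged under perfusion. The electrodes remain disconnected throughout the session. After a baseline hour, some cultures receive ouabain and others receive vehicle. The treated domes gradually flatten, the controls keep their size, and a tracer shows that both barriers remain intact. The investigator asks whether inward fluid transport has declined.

Such curves arise because dome volume reflects a balance between inward pumping and passive escape. Ouabain inhibits the sodium pump and shifts that balance toward emptying. Under a DC field, shrinkage can mislead, since the surrounding sheet migrates and may pull the rim open. Migration must then be stalled first. Here the electrodes are disconnected, so no field drives migration and the ordinary analysis applies. Divide each volume by its baseline and compare ouabain with vehicle at matching times. With barriers intact, greater shrinkage supports reduced inward transport.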